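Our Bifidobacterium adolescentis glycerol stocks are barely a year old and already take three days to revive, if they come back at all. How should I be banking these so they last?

Bank a dense suspension of young cells in fresh, reduced medium, and keep it at -80 °C in single-use vials. Stored that way, B. adolescentis should last for years. Slow revival usually means few survivors, most likely from freezing an old, acidified culture, followed by oxygen exposure and repeated warming. If yours are at -20 °C, that alone could explain it.

- Grow the cells anaerobically at 37 °C in MRS with 0.05% fresh L-cysteine hydrochloride. Harvest in late exponential phase, often at 12 to 16 hours, since they die quickly in their own acid.
- Spin at about 4,000 g for 10 minutes in sealed tubes and discard the spent medium.
- Resuspend in a tenth of the original volume of fresh medium with cysteine and 15 to 20% glycerol. Leave this in the chamber overnight beforehand, because this species is particularly sensitive to oxygen.
- Fill O-ring cryovials with little headspace, close them anaerobically and freeze promptly.
- Keep a master set in a rarely opened freezer and a separate working set.

To revive, thaw one vial quickly and put it all into 10 mL of warm, pre-reduced broth, streaking a plate for purity. Expect growth in about a day. Count viable cells before freezing, a week later and then yearly. An early drop points to the preparation, while a steady decline points to storage. If fresh cultures also lag, check your medium and anaerobic conditions.

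For longer storage, keep duplicates in vapour phase liquid nitrogen. Freeze-drying in 10% skim milk with 5% trehalose is a good alternative for shipping or unreliable freezers.

Rescue your current stocks now, using a whole vial in reinforced clostridial medium and allowing up to five days. Subculture once or twice and confirm identity by 16S sequencing or MALDI-TOF before rebanking, as slow recoveries give contaminants a head start. Reorder any collection strains that stay dead.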